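A polymer chemist would naturally expect base-catalysed hydrolysis to slow tenfold for each unit that the pH drops. For polymers of dimethylaminoethyl acrylate, which shed side chains in water, that greatly exaggerates the protection from mild acid, probably because neighbouring amino groups create conditions that bulk pH doesn't describe.

I also read about vessel-tracing software trained on photographs of eyes and chick membranes. In fluorescent skin images it can find many false junctions inside a single broad vessel, perhaps because it knows neither that width nor that texture. Each rule quietly treats the features of its home cases as universal.

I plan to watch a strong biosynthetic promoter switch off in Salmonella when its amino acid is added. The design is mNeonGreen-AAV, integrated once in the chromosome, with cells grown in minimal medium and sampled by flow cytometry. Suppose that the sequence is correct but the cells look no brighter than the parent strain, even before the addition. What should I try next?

I too would be trusting a rule away from home, where it predicts home-like behaviour. Plasmid-borne GFP is my simple ester or training set, and the smaller protein supply from one copy is what the rule leaves out. It makes AAV seem moderate when it can remove the whole signal, probably by clearing molecules before they become fluorescent. I could then discard a perfectly good promoter. Reports from different labs conflict, so I must test this explanation.

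I'll put untagged and ASV versions at the same locus and run both beside the parent. If the untagged strain shines while AAV stays dark, excessive degradation is the likely culprit. If both are dark, I'll examine expression and detection. ASV is the tag to start with at single copy, and needn't be too slow: mNeonGreen responds unusually strongly to tagging and can reach a half-life near an hour with it. I'll measure that by stopping translation and sampling every ten minutes for three hours, then confirm that it follows a known shutoff.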